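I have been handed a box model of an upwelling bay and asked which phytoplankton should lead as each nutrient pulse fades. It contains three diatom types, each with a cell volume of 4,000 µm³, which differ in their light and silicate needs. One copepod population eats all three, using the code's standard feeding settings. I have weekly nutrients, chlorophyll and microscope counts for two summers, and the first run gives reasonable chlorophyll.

Chlorophyll can look right while modeled composition is wrong. When plankton span many sizes, giving every grazer the same low-prey refuge can overprotect tiny cells and leave diatoms scarcest. That would call for feeding thresholds that rise with grazer volume.

Here, though, my three types are equally large and face one grazer, so there is no smaller class for a refuge to favor. I will keep the standard feeding settings, fit the light and silicate parameters to the first summer, and test the predicted succession against the second summer's counts.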